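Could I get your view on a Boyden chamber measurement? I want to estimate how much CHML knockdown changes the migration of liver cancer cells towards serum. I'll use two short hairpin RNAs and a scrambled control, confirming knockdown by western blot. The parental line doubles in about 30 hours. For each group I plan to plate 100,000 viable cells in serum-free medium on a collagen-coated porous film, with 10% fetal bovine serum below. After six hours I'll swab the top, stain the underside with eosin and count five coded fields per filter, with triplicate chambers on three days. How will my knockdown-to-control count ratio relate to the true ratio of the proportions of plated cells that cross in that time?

Each group starts with the same number of viable cells, which settle, attach to the collagen and either stay above the filter or cross it. Those remaining above are swabbed away but still belong to the plated denominator. Slower attachment could reduce crossing, but that would be a real change in the proportion as defined.

Along the way, cells could divide, so an effect of CHML on growth might pass for an effect on migration. With a 30-hour doubling time, six hours allows an increase of 2^(6/30), or about 15%. Even complete arrest in the knockdown, with controls growing at full speed, would lower the ratio only to about 0.87 of its true value. A partial growth difference in freshly detached cells, starting without serum, would more likely contribute a few percent. That matters only for a very small apparent effect.

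After crossing, cells could fall into the lower well or wash off during staining. This would bias the ratio only if a substantial fraction were lost unequally between groups, which is unlikely for adherent liver cancer cells on a coated filter over six hours. The retained cells are then sampled in five fields. With consistently placed fields, the fraction of the filter counted is the same in each group and cancels, as does the number plated.

The count ratio should therefore closely estimate the true ratio of proportions crossing, with ordinary sampling error and probably only a few percent of bias. A ratio of 0.5 for a hairpin can be read as roughly half as many plated cells crossing in six hours, without a proliferation correction.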